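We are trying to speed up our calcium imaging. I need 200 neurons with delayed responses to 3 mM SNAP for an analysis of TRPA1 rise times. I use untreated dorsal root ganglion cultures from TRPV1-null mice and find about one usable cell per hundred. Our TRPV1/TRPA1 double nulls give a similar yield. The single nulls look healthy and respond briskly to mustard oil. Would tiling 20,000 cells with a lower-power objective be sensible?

Your single and double nulls give the same yield, which suggests that those usable cells are background. Dividing 200 by 0.01 does give 20,000, but you could image them all without collecting a real TRPA1 sample. Removing the TRPV1 gene can almost silence TRPA1 responses to SNAP even when mustard oil remains effective.

Spend the next session on a small pilot instead. Include both null lines and wildtype cells with and without 1 µM BCTC, added three minutes ahead of a five-minute SNAP application. Put the threshold at the first dip after the background peak in the fold-change histogram. Record the number and size of responses beginning after roughly a minute.

Acute TRPV1 blockade should preserve most delayed responses. If about a fifth of cells qualify, you need only around a thousand. Verify that 100 µM AP-18 suppresses them.

To test whether the nulls can recover, pretreat both lines for ten minutes with 100 µM forskolin and 50 µM m-3M3FBS. Only the single nulls should improve.

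Let your pilot decide, because the evidence is sparse and labs disagree. Lidocaine and hemin responses, for instance, largely persist after deletion.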